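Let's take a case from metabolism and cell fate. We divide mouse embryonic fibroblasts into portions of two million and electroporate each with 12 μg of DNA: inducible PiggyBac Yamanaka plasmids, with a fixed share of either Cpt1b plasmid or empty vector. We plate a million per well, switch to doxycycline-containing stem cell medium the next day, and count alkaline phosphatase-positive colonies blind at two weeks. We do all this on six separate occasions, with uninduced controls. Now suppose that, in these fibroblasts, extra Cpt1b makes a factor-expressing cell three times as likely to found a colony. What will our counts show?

We expect about three times as many positive colonies with Cpt1b as with empty vector, and essentially none without doxycycline. That gap would shrink if many cells receiving the Yamanaka factors missed the Cpt1b plasmid. However, we deliver the plasmids as one mixture, and cells permeabilized enough to take up one generally take up the others. Empty vector also keeps the total DNA and factor dose matched. Electroporation efficiency will vary between occasions, but that mostly moves both counts together, and six paired comparisons should readily resolve an effect this large. We should therefore see roughly threefold more colonies with Cpt1b, with some scatter from run to run.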